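The L95D mutation has a simple assignment: to show whether copies of Rev, an equine virus protein, must join together to export RNA from the nucleus. Unfortunately it also keeps Rev from accumulating properly there. Export stops even for RNAs that need little joining, and the requirement is overstated.

Any supposedly selective mutant can mislead like this, because the structure it disturbs may have other uses.

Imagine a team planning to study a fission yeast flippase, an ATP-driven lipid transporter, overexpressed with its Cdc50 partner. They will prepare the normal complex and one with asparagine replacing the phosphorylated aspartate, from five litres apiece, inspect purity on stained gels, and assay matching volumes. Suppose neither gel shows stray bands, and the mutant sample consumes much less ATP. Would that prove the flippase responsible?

As with Rev, a failure is being traced to the one defect that was ordered, when an unrequested one could give the same result. Rev has to be in the nucleus for its test to mean anything, and the flippase has to be in the sample. If little is made, any contaminating enzyme that accompanies it will also be depleted, and the flippase could be credited with that enzyme's work. Clean gels don't settle this, since an invisible trace can be quite active.

There is a specific reason for doubt. In budding yeast's Drs2p–Cdc50p, the same substitution, D560N, cuts expression and recovery of both subunits to very low levels. Rev can be partly redirected with an added localisation signal, but here the cause is unproven, and the practical answer is another mutation. E342Q, which blocks dephosphorylation, purifies at wild-type levels.

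The team should build that mutant's counterpart and, since their pump may behave differently, measure both subunits' yield per litre. They should then assay with and without the activating lipid. Normal yield, similar background and no lipid stimulation in the control would justify assigning the stimulated activity to their flippase.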